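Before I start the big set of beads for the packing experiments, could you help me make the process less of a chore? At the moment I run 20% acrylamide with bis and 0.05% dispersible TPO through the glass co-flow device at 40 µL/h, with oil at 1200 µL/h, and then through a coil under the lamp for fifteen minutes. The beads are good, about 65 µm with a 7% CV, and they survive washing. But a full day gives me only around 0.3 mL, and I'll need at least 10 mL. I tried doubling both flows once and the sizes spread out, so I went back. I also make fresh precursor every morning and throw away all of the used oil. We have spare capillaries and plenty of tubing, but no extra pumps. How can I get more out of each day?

Run several junctions in parallel, since doubling the flows probably pushed yours towards jetting.

1. Measure the washed, settled volume first. Swelling and packing may put you nearer 10 mL than you think.
2. Hold the oil steady and try 60, then 80 µL/h aqueous, checking sizes.
3. Dispersible TPO is often mostly surfactant, which may encourage jetting. Retry doubled flows at 0.005% powder, with enough coil for twenty minutes, and check that the beads stay firm after washing.
4. Split each pump between four matched junctions and quadruple the flows. Long, narrow, equal feed lines balance them. Give each a coil that keeps your cure time, and expect 1.2 to 2.4 mL daily.
5. Refrigerate a week's monomer stock, adding TPO daily.
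6. Settle, filter and reuse the oil, topping up its surfactant if drops merge.

Overnight runs with foil-wrapped syringes and a spill tray could triple output again. If a broader distribution is acceptable, cure a stirred emulsion under nitrogen and sieve it.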